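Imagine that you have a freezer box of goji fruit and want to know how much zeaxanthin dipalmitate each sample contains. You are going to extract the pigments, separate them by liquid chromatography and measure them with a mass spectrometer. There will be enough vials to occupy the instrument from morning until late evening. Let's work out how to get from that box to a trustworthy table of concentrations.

Each number in your table begins as a peak from a few microlitres of liquid, drawn after the vial has waited its turn. To compare peaks, you need that wait to make no difference. Knowing that heat harms carotenoids, you will be tempted to turn on the cooling. But hold a goji extract at 10 °C and this ester's signal sinks by something like a tenth an hour. Identical samples then disagree from morning to evening. Hold it at 20 °C and the signal stays put.

Why should that be? Probably the ester slowly crystallizes, since its long fatty chains make it poorly soluble in polar solvents and cooling generally lowers solubility. It might instead cling to the vial. You would choose the same temperature either way.

So, first and most important, set the autosampler to 20 °C. Second, guard against degradation. One workable way is to extract with butylated hydroxytoluene, which seems to help stability, at 0.2% weight per volume in the initial ethanol:hexane and 0.1% in the hexane that follows. Third, dry the extract and redissolve it. For 50 milligrams of fresh tissue, you can use 300 microlitres of methyl tert-butyl ether and 600 of ethanol. That ether greatly improves the signal, but don't take it as permission to chill. Fourth, make a tenfold dilution in the same mixture, because plentiful carotenoids can saturate your detector. Finally, inject both strengths from amber vials within about a day.

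Will other very apolar esters behave like this? The goji result doesn't settle that, so check. Split one extract, as strong as the linear range permits, into sealed amber vials. Keep some cold and some at 20 °C for a whole batch, then alternate several injections without rewarming or mixing. If the cold areas fall short by more than injection scatter, cooling is costing you signal. For today's goji samples, go straight to 20 °C.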